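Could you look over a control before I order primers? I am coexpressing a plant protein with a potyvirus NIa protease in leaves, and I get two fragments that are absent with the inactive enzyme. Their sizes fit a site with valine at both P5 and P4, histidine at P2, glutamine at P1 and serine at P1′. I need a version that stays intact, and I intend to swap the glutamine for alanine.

NIa proteases strongly prefer valine at P4 and a small residue at P1′, but they can occasionally do without glutamine at P1. Your swap could therefore build a new site one residue upstream, with the P5 valine acting as P4, histidine as P1 and the introduced alanine as P1′.

Write out the mutant from P8 to P3′ and move the cut one and two residues each way. Flag any register with valine at P4 and alanine, serine, glycine or threonine at P1′. Your upstream register qualifies, so replace both histidine and glutamine with alanine, then scan again for additional sites.

Tag the wild type, single mutant and double mutant at both ends, and test each with active and inactive protease. Look for the absence of fragments, since a strong full-length band can survive partial cleavage. Products of a shifted cut would look just like the originals on a gel.

The shift is inferred from limited evidence, so let this test decide whether the double mutant resists your enzyme.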